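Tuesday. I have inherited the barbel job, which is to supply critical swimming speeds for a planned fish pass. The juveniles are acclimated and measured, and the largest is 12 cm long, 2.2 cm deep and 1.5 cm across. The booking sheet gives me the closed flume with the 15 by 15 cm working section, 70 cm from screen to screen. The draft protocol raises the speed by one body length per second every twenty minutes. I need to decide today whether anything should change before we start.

I should run the protocol as drafted, in the flume already booked.

What would have stopped me is a fish taking up something like a tenth of the flow area. That can depress critical speed by roughly a fifth or more, probably because water speeds up along the flanks and the fish limits its tail sweep even without touching the walls. Correcting afterwards wouldn't rescue it, so I would have wanted a section where the fish occupied about 2%.

I already have one. My largest barbel works out at π × 2.2 × 1.5 / 4 = 2.6 cm², and dividing by 225 cm² gives a little under 1.2%. A run shorter than four body lengths could also hamper bursting, but mine is nearly six. I see no reason to build anything or book a second flume.

Tomorrow I'll calibrate the velocities and fix the fatigue criterion. Each result will be U + ΔU × t/20, where U is the last speed completed, ΔU is the increment and t is the minutes swum in the unfinished step.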